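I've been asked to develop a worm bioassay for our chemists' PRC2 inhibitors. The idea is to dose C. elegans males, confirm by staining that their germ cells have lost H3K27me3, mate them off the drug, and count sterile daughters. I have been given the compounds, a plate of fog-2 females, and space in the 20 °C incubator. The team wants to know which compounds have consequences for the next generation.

With these females, even complete loss of the mark might look harmless. Sterility reportedly needs mes-3/+; fem-2(ts) mothers, so I'll use those, shifting their parents to 24 °C, confirming no selfing, and mating and rearing at 15 °C.

Before dosing anything, I need mes-3 homozygous fathers to give mostly sterile daughters, heterozygotes included, and heterozygous fathers to give mostly fertile ones. If that fails, I'll examine maternal genotype and temperature before invoking zygotic rescue. Support for the requirement is slim, so I can try mes-3/+; fog-2 alongside under identical temperatures.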